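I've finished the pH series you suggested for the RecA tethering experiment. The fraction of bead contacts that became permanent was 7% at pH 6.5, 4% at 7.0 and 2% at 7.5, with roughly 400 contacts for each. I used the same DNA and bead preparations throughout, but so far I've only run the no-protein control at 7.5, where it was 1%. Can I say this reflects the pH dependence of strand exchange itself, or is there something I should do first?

Not yet, because lower pH can also make beads, and RecA itself, stickier. Your trend looks real, but 2% versus 1% is only about eight events against four, so pH 7.5 isn't clearly above background.

1. Run the no-protein control at 6.5 and 7.0, starting with 6.5.
2. Run RecA with heterologous DNA at each pH. This matters most, since it catches protein-mediated sticking.
3. Challenge the permanent tethers with a deproteinising wash that your anchors tolerate, since stable binding alone doesn't prove exchange.
4. If your target is short and blunt, try leaving 35 to 40 single-stranded nucleotides, complementary to the invader, at both ends of the anchored strand. Tails probably ease invasion, so rescue at 7.5 would suggest your trend reflects initiation.

Repeat on three separate days, with about 400 contacts per condition each time. If the homologous excess still rises at low pH, you can report pH-dependent joint formation on this target. To attribute that to strand exchange itself, add a gel assay in the same buffers.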